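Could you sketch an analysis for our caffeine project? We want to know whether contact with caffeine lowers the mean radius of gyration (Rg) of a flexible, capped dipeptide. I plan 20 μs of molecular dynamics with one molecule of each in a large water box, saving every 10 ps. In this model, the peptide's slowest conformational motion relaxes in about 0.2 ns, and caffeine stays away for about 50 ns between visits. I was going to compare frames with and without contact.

A hasty comparison of this kind can mistake an expanded baseline for compaction. That happens in simulations of a long disordered androgen receptor fragment, where unbound frames are larger than the protein simulated alone. The cause could be binding timescales that leave extended conformations overrepresented between visits, or sampling too slow for the runs to agree.

Your timescales exclude both. The peptide relaxes about 250 times over during a typical absence, so it loses any memory of caffeine almost immediately. The whole run spans about 100,000 relaxation times and hundreds of visits. Your unbound frames therefore represent the free peptide. A dipeptide is also too short to form a helix, so there is no compact helical population for the average to conceal. Your planned comparison is right.

1. Discard the initial equilibration, and make each molecule whole across the periodic boundaries.

2. For each saved frame, find the shortest distance between a peptide heavy atom and a caffeine heavy atom, using the nearest periodic image. Label the frame bound if this is within 6.0 Å, and unbound otherwise.

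3. Calculate Rg from the peptide atoms only, as Rg = √[Σmᵢ|rᵢ − r̄|²/Σmᵢ], where mᵢ and rᵢ are the atomic masses and positions and r̄ is the center of mass.

4. Average Rg within each group, and take ΔRg as the bound mean minus the unbound mean.

5. Divide the trajectory into twenty consecutive blocks of about 1 μs. Calculate ΔRg in each, and divide the standard deviation of those values by √20 to obtain the standard error. Multiply by 2.09 for the half-width of a 95% confidence interval.

6. Plot the two normalized Rg distributions together, and state the fraction of frames that are bound.

Run the single simulation as planned and report ΔRg with its interval, reading an interval wholly below zero as compaction on contact with caffeine.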